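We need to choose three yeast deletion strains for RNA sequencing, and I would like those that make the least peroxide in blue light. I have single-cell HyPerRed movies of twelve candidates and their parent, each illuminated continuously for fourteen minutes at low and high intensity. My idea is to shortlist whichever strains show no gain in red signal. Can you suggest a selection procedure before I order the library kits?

Under sustained blue light, bleaching can dim HyPerRed even as peroxide increases, so every strain might pass your filter. Expect a pause of perhaps two minutes, then fading that is quicker at high intensity. Confirm this in your movies, as supporting evidence is slim.

Before ordering, film matching strains with peroxide-insensitive C199S under identical conditions. Set each cell's pre-light brightness to 1, then divide sensor values by the corresponding control average, separately for every intensity and time. Peroxide producers fade less than their controls. Shortlist the strains whose ratios rise least compared with the parent's.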